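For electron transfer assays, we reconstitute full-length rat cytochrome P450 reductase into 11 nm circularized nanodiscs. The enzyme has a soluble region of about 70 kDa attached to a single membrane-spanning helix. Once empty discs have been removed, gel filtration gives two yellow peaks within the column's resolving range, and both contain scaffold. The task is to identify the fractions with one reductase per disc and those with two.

1. Consider how much bilayer each copy occupies. Two-copy discs can elute after one-copy discs when a wide, mostly embedded protein pushes much of the lipid out of a fixed belt. This enzyme places only one helix in the membrane, so that cause is absent.

2. Confirm the scale. A helix covers a little over 1 nm². With two leaflets and 0.6 nm² per lipid, it displaces about four of roughly 200 lipids. Meanwhile, each copy adds 70 kDa outside the belt, where nothing restricts the particle's size.

3. Assign the peaks in the usual order. Label the earlier one as two copies and the later one as one copy, because a second soluble region increases the hydrodynamic radius while leaving the disc nearly unchanged.

4. Collect the centre of each peak separately, since the fractions between them contain a mixture.

5. Run the routine calibrated gel. Each disc has two scaffolds, so occupancy is twice the molar ratio of reductase to scaffold. Use the later pool for assays requiring a single enzyme.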